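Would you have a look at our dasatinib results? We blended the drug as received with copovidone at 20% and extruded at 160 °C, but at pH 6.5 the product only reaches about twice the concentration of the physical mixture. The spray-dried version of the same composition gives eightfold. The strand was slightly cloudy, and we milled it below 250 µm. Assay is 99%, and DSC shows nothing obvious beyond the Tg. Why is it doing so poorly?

Most likely the extrudate still contains crystalline dasatinib. It is usually supplied as the monohydrate, which dehydrates on heating to a form melting around 280 °C, so at 160 °C it must dissolve into the polymer. Leftover crystals cloud the strand and seed precipitation during dissolution. Assay cannot see them, and DSC easily misses them because they dissolve during the scan.

Check a thin piece of strand under crossed polarizers, then run a slow XRD scan against the spray-dried product, the starting drug and drug heated to 160 °C. That should separate the possibilities:

1. Birefringent specks mean residual crystals, even if XRD looks clean, and call for more heat and mixing.
2. Haze without birefringence suggests amorphous phase separation or bubbles. Lower the loading for the first and improve venting for the second.
3. A uniform glass, with dissolution still climbing at the last time point, suggests particle size. Retest a fraction below 75 µm, closer to the spray-dried powder.

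Assuming you find crystals, I would do the following:

1. Micronize the drug and preblend it well, since the largest crystals dissolve last.
2. Try 175, 185 and 195 °C with two or three kneading sections and a lower feed rate. Check related substances and color each time, as copovidone also suffers near 200 °C.
3. Skip any predrying and vent only after the last mixing section. Water plasticizes the melt and may help the drug dissolve before you remove it.
4. Include a 10% blend, in case 20% exceeds what dissolves at a tolerable temperature.

Ten-minute holds on a hot stage will narrow those temperatures cheaply. Judge the runs by microscopy and dissolution, and if crystals persist until degradation starts, stay with spray drying. To confirm that seeds explain the gap, spike the spray-dried powder with crystalline drug, preheated to 160 °C, at about 5% of the dose and see whether its advantage collapses.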